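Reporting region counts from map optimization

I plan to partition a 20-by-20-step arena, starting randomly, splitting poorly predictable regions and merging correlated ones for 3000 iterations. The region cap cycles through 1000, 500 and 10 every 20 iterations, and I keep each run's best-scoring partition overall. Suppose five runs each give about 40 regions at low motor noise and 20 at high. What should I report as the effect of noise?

Let's first check whether the caps could be choosing these counts for us. At one-step resolution the arena has about 400 locations, and in any case 40 and 20 are far below 500 and 1000. The cap of 10 does bite, but we keep the best partition from the whole run, and both winners exceed 10. They therefore come from the loosely capped phases and outscored the squeezed maps.

Could the repeated squeeze leave too little time to regrow? We get 40 loosely capped iterations per cycle and about 50 cycles, and splitting several regions per iteration can pass 40 quickly. For the schedule to explain the difference, the high-noise runs would have to be stalled at 20 while the same schedule lets the others reach 40. That is unlikely, since noise makes regions less predictable and so gives more candidates for splitting. Coarser winning maps also make sense, because noisy movement blurs transitions between small regions.

So we report that higher motor noise roughly halved the number of regions in the best-scoring partition, from about 40 to about 20 across five runs per condition, doubling the mean region area. We give the noise levels, scoring rule and cap schedule alongside that result.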